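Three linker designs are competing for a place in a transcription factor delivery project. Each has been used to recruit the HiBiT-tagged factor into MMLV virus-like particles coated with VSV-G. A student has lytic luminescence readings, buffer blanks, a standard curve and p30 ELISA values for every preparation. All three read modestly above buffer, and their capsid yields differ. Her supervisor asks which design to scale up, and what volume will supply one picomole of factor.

Question 1. Can she choose a design from the existing data?

She cannot do so reliably. These particles can produce light in the lytic assay even when nothing is tagged, and buffer does not show this. The brightest preparation might simply contain the most particles. Dividing by p30 still leaves the background in each value, so she could scale up a design that carries nothing.

Question 2. What must she do before ranking them?

She should prepare about three independent, identically concentrated batches with untagged factor, measure their p30, and read everything on one plate, neat and diluted tenfold and hundredfold. Using buffer-subtracted readings in the linear range, she calculates specific signal as tagged reading − untagged reading × (tagged p30/untagged p30). A design qualifies only if this exceeds three standard deviations among the untagged batches at that input.

Question 3. How does she reach a choice and a volume?

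She converts qualifying signals to picomoles per microlitre of stock, ranks designs by factor per unit of p30, and confirms a weak winner by immunoblot. One picomole divided by its concentration gives the volume. If none qualifies, no dose can be calculated.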